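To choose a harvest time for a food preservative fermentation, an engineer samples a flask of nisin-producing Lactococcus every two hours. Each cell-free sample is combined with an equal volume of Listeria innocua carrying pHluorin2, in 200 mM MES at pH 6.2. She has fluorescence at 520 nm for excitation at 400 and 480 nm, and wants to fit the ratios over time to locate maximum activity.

The ratio tracks permeabilization because cytoplasmic pH shifts the balance between two excitation peaks. As cultures age, accumulating acid and lactate can dim the signal and erase those peaks despite MES. Late samples may then look falsely active or inactive, displacing the optimum.

Two peaks imply an intervening trough, so a parabola through readings at 400, 440 and 480 nm must open upward. With 40 nm spacing, its quadratic coefficient is a = (F400 − 2×F440 + F480)/(2×40²).

Therefore, adjust samples to pH 6.2 with NaOH, remeasure, and fit only ratios with a > 0. Check pH and retest the rest.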